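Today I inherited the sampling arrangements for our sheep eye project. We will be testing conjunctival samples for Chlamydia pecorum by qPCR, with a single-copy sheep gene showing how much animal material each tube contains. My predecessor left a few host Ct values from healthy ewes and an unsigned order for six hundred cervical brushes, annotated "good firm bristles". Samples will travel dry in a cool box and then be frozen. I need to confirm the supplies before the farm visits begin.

Firm bristles are not enough reason to sign. They help dislodge epithelium, but I also need the head to make good contact, keep hold of the cells and give them up in the tube. In healthy cats, a small, soft flocked swab tends to yield about five times more host DNA than a cervical brush. That makes the swab my starting choice, but sheep have larger eyes and I cannot assume the advantage transfers. I will check before ordering.

First I need numbers. For 80% power, the requirement is roughly 8 × (SD/difference)² + 2. If I guess that the within-ewe differences have an SD of 1.5 cycles and I want to detect one cycle, I need 20 usable ewes. An SD of two would require 34, so I will aim for that and book spares.

I will exclude ewes with inflamed eyes, since inflammatory cells would inflate the host signal, and drop any that test positive.

Each ewe will have one eye swabbed and the other brushed, following a random list. Both samples will go through the real cool box, freezer and extraction routine, with matching elution volumes, because release from the head is part of what I am buying.

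Next I will run the sheep gene in duplicate with a standard curve to get efficiency E. I will also dilute extracts from both devices tenfold. A shift near 3.3 cycles will reassure me about inhibition.

For each ewe, ΔCt will be the brush mean minus the swab mean. I will inspect those differences for normality and run a paired t-test, however much the raw ranges overlap. The swab-to-brush ratio is (1 + E)^(mean ΔCt), and I can transform the confidence limits the same way.

That will tell me which device supplies more sheep DNA. Whether it finds more infections is a separate question, for which I will need infected sheep.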